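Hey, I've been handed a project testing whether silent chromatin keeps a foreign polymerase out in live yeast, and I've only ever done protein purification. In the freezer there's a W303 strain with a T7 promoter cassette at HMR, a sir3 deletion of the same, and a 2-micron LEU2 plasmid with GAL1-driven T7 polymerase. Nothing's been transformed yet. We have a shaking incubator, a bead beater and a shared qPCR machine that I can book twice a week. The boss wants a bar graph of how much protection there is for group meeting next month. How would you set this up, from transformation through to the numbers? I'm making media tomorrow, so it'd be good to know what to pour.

I'd induce the polymerase briefly in both strains and compare cassette RNA by RT-qPCR, with protection expressed as sir3Δ divided by wild type. Keep the cells off galactose until induction, including on plates. Silent chromatin blocks T7 polymerase well at first but leaks with prolonged exposure, so continuous growth in galactose can hide most of the protection. Tomorrow, pour YPD and SC minus leucine plates with 2% glucose. Make liquid YPD, SC minus leucine with 2% raffinose, and a filter-sterilised 20% galactose stock.

1. In week one, streak both strains on YPD at 30°C. Get the cassette map and order primers for a roughly 100 bp product just downstream of the T7 promoter, plus ACT1 and the polymerase gene.

2. Transform each strain with the plasmid and an empty LEU2 vector, using lithium acetate, PEG, carrier DNA and a few hundred nanograms of plasmid. Heat shock for 40 minutes at 42°C, and include a no-DNA plate. Colonies take about three days on minus leucine. Restreak three per combination as biological replicates.

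3. In week two, grow them in selective raffinose medium to an OD600 of about 0.5. Avoid glucose, which represses GAL1. Take an uninduced sample, add galactose to 2% and harvest 10 ml after two hours, freezing the pellets. The best time may differ for your strains, so pilot one culture per strain at 30, 60, 120 and 240 minutes first. Choose a time when the sir3Δ signal is strong and wild type is still near baseline.

4. In week three, bead-beat with cooling between bursts, purify the RNA with a kit and treat with DNase. Reverse transcribe about 500 ng with random hexamers, because T7 transcripts aren't reliably polyadenylated.

5. Use one qPCR booking to check primer efficiency, then run samples in triplicate with no-RT and water controls. The no-RT wells should be at least five cycles later.

6. Calculate each culture's level as 2 to the power of (ACT1 Cq minus cassette Cq). Plot both strains and their controls with individual points, and give the ratio with its induction time. Keep week four for repeats.

Check that polymerase expression is similar between strains, since 2-micron copy number varies. The empty vector matters because Pol II may transcribe the cassette in sir3Δ, mimicking T7 access. If that background is substantial, subtract it before taking the ratio.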